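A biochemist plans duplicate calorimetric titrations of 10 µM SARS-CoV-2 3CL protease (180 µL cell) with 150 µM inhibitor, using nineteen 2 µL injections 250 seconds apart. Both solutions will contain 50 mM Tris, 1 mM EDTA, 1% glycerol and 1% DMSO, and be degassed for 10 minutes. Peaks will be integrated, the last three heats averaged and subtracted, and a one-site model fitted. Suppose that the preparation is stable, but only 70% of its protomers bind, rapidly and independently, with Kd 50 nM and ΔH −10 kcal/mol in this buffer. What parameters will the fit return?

Let's count sites first. We have 7 µM competent protomers in 180 µL, or 1.26 nmol, and each injection delivers 0.30 nmol. Equivalence therefore comes just after the fourth injection, and the early peaks release about 3 µcal each, which is easily measured.

Could the last three peaks still contain binding heat? By then we have roughly 20 µM free inhibitor, about 400 times Kd, so the sites are over 99.7% occupied and further binding is negligible. The protein is stable and the solvents match, so we have no reason to expect another reaction. Subtracting those heats is a fair dilution correction.

Is the transition too sharp to fit? Dividing 7 µM by 50 nM gives us a c value of 140, within the useful range. Only two or three injections fall on the steep part, which limits the precision of Kd without appreciably biasing it.

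We should therefore get n near 0.70 per protomer, Kd near 50 nM and ΔH near −10 kcal/mol. With n floating, the inactive fraction appears in the stoichiometry, while the known inhibitor concentration sets the enthalpy and affinity scales. At 25 °C, ΔG would be about −10 kcal/mol, leaving an entropy term near zero.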